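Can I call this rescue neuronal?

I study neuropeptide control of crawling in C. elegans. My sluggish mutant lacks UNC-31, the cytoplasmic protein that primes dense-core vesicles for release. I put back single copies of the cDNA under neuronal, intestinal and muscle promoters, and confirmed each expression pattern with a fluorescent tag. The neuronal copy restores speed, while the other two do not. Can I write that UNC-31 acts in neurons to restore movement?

Best answer: Yes, that is the standard interpretation, and it fits your experiment.

Rescue in a peptide pathway becomes harder to read when the restored protein can itself leave the cell. Convertases such as EGL-3 travel inside the secretory pathway and can sometimes rescue from tissues that do not detectably make their substrates, perhaps by meeting precursors after release. Findings on that vary among labs, so anyone restoring a convertase should check their own phenotype with several promoters and tissue-specific removal.

Your protein is cytoplasmic. It helps vesicles release their contents from the cytosolic side of the membrane and is not part of their cargo. The peptides may travel, but UNC-31 does its work in the cells that express it, and you have already confirmed which cells those are.

Go ahead and compare speeds among wild type, mutant and the three rescue strains, using animals of the same age assayed on the same days. Report that neuronal UNC-31 is sufficient to restore crawling. That statement needs no additional strains.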